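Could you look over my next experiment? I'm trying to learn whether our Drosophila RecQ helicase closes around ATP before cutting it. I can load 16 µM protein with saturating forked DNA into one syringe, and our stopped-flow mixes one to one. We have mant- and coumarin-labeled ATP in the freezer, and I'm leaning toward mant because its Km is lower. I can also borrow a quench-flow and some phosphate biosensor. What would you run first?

Start with the two diphosphates. Product that leaves the helicase loses fluorescence, and that drop can wipe out the rise from closure. Km won't predict it.

For each, measure binding to helicase-DNA, plot kobs against concentration, and divide intercept by slope to get Kd. Check the intercept with an unlabeled ADP chase. You'll have 8 µM enzyme after mixing, so the retained fraction is about 8/(8 + Kd). A Kd of 2 µM would keep 80%, whereas 24 µM would keep a quarter.

Take the better-retained label, provided its triphosphate is hydrolyzed and binds several times faster than the next step. Use 1.5 µM after mixing, and see whether its diphosphate reaches the same endpoint.

Next, borrow the quench-flow and biosensor. If closure limits cleavage, all the rates will agree, so establish order using ATPγS with that label, after verifying negligible hydrolysis. A remaining slow phase supports closure first, provided its rate plateaus with enzyme and it survives with a single isomer.

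Should both products bind weakly, model release, and don't rule closure out.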